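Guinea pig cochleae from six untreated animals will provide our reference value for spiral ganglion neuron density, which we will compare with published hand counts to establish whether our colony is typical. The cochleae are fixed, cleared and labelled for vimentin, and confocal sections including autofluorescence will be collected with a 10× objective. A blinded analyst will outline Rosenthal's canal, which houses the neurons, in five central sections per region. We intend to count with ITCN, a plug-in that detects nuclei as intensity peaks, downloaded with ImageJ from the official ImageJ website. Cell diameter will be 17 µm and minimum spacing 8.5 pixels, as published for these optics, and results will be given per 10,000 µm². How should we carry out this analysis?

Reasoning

The number ITCN gives us is a count of intensity peaks of roughly a chosen size. We divide it by an outlined area and compare it with counts made by people who recognized neurons by their appearance. For that comparison to say anything about the colony, one peak has to correspond closely to one neuron.

Vimentin does not ensure this, because it labels satellite cells, Schwann cells and connective tissue, and autofluorescence is not specific to neurons either. A bright patch of glia could be counted, a ring around one neuron could yield two peaks, and a dim neuron could be missed. Published settings help with size, but detection also depends on our staining, clearing and threshold. A consistent error of 20% would persist across all six animals and look just like a colony difference.

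The units could also trip us, since ITCN takes its width in pixels. A spacing of 8.5 pixels is half the stated diameter at 1 µm per pixel. With matching optics that is plausible, and it only needs the usual conversion from our image scale.

Outlining worries us less, because the canal has a distinct bony boundary, the analyst is blinded, and five sections average out small tracing errors. Section thickness matters somewhat, as a thicker slice shows more cells per unit area. That affects which hand counts are comparable, but it cannot tell us whether our peaks are neurons.

We should therefore validate ITCN against blinded hand counts of our own images before using it for the reference value. We would sample every animal and region, overlay the detections to reveal misses and false hits, and test any adjusted settings on fresh sections. If disagreement is well below the colony difference we care about, we fix the settings and count the rest automatically, and otherwise we count by hand. Bias is a real possibility, though far from certain, and agreement with published values alone would not exclude it.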